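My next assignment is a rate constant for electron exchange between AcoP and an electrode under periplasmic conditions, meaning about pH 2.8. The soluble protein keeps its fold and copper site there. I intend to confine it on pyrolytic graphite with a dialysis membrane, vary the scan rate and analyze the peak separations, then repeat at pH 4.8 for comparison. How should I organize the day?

Peak separations require a direct wave, and AcoP's is mostly gone on graphite by pH 3.5, however sound the dissolved protein is. A structural change at the surface is likely, but unproven. Beginning at 2.8 might also cost me the comparison, since anecdote, though nothing firmer, suggests the wave stays absent at 4.8.

So I'll collect the scan-rate series at 4.8 first and go lower afterward. Following each step, I'll return to 4.8 and watch for recovery against a film given matching transfers at fixed pH. Equal signals allow reuse. A lasting shortfall means trying fresh films in small downward steps.

For a response at 2.8, I can preincubate AcoP with cytochrome c4, 100 μM each, for 12 hours at pH 4.8, trap both on graphite and scan at 2 mV/s. That gives a reduction peak neither gives alone. It is mediated, though, so it cannot supply AcoP's direct rate.

I'll report kinetics at the lowest pH with a stable wave and state that this is above the periplasmic value.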